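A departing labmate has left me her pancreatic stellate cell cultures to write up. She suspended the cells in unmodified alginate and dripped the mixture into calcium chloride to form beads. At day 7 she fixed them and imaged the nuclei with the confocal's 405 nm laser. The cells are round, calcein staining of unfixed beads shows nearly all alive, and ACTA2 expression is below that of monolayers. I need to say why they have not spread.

Round stellate cells would worry me in GelMA cured with LAP and violet light. That pairing can be lethal at modest doses, probably because of radicals, and dying cells can then pass for resting ones. Such cultures call for a two-hour preload with 5 mM N-acetylcysteine, rinsed off before embedding.

These beads, however, set through calcium ions bridging alginate chains. There was no photoinitiator and no radical crosslinking, and the 405 nm laser only reached cells that were already fixed. The live stain agrees that survival is fine. I have no reason to repeat the work with an antioxidant.

The ordinary explanation stands. Unmodified alginate lacks sites for integrin attachment, and the cells' proteases cannot cut it, so they have little to grip and no easy way to make room. I will quantify circularity across her independent preparations and present it with the viability and expression data. I will describe living cells held round by a nonadhesive, confining matrix, with lower ACTA2 consistent with reduced activation.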